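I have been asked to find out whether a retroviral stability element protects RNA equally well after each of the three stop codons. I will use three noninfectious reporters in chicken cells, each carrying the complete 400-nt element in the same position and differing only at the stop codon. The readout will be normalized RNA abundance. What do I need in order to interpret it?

If I were trimming the 3' end, I would distrust a string of low values, since one such element regains activity with deeper cuts. I would then delete the whole neighbouring structure before assigning a boundary.

But all my reporters carry the complete element, with identical spacing and downstream junctions. I am assigning no boundary, so extra deletions would answer nothing.

I will pair each reporter with a no-element control bearing the same stop codon, transfect in replicate, and compare the three with-element to without-element ratios directly.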